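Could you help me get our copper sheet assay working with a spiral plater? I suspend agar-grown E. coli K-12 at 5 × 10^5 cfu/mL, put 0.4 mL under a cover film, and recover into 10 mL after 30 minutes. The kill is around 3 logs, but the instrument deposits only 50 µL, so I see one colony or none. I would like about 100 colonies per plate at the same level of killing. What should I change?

In wet films on metallic copper, the log reduction of E. coli tends to stay roughly constant from 10^5 to 10^9 cfu/mL, so survivors rise in proportion to the inoculum. A copper-binding calculation would predict protection at high density, but it can badly underestimate killing, possibly because the metal keeps supplying ions.

1. Keep the agar pre-culture and the 30 minutes, since both matter far more than density. Broth-grown cells are harder to kill, so harvest extra plates if needed, always into 1/500 nutrient broth.
2. Calculate R = log10(control count / copper count), using inert coupons incubated equally long.
3. Plan with survivors = density × film volume × 10^(−R). At 5 × 10^7 cfu/mL, expect 20,000 per coupon, or 100 per plate.
4. Check this, because the evidence is thin and other laboratories' results are mixed. Run three densities side by side from at least three independent cultures, regress R on log10 density, and see whether the slope's confidence interval excludes a change you would care about.

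Report the raised inoculum as a modification of ISO 22196.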